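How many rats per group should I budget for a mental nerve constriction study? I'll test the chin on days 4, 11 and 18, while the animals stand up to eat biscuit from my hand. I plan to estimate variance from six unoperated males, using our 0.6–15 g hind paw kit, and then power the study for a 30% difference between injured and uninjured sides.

Best answer. Before calculating anything, look at whether a scale borrowed from another preparation covers your responses. When an assay demands more responsiveness than a subject has, different degrees of it collapse into one blank result. A weakened bacterial CRISPR defence, for instance, can seem dead in a phage plaque test while still rejecting plasmids, probably because repeated rounds of infection mask partial protection.

Your blank result will be "no withdrawal at 15 g". Chin thresholds in feeding rats average around 16–32 g, so many pilot values will pile up at your maximum. The variance will look deceptively small, you'll order too few animals, and even a 30% drop could stay out of sight.

Run the pilot with 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments, taking three baselines per side, and use that variance. Allow roughly 5% for exclusions, such as rats that refuse hand feeding. Then power the study for each side's change from its own baseline, compared with a sham group. The evidence is limited, but the uninjured side's threshold can double after constriction while the injured side stays put, so your planned side difference could appear without any hypersensitivity.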